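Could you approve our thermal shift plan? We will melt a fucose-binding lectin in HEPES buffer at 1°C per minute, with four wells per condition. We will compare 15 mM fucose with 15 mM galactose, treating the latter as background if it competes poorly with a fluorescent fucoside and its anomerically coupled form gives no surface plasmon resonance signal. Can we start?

Look first at how the background is certified. One negative backs up another only if it could catch what the first misses. Otherwise you get the same omission twice and feel surer of it. Antibody-based surveys of proteins on DNA, for example, can repeatedly overlook the same occupied sites, possibly because neighbouring machinery obstructs each survey alike.

Your fluorescent probe reports only on its own sites, and your chip only on sites that tolerate a linker. Should galactose bind elsewhere and stabilise the lectin, you would subtract real binding and underestimate stabilisation by fucose.

Both checks are blind to a separate pocket that buries the anomeric hydroxyl, where galactose can bind as tightly as fucose does at its own sites. So titrate the free sugars by calorimetry before starting, using about 50 µM lectin and 20–50 mM sugar, and choose a control with negligible occupancy at 15 mM. If you have no calorimeter, compare concentration series of several dissimilar sugars against buffer alone before subtracting anything.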